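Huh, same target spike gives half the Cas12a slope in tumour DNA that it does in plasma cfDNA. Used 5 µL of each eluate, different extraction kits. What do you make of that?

My best bet is that the tumour eluate simply contains much more DNA. Five microlitres often holds hundreds of nanograms from tissue, but only a few nanograms or less from plasma. Background DNA slows Cas12a's search for its target and can compete with the reporter for cleavage, so a twofold drop is quite plausible. The size of the effect depends on the guide.

The other good candidate is the kit. Carried-over guanidine or ethanol can inhibit the enzyme, and some elution buffers contain EDTA, although that matters mainly if magnesium is low or the eluate is a large share of the reaction.

Measure both eluates with a dye assay such as Qubit, then run the same spike in water, each eluate, fivefold diluted tumour eluate, a blank extraction from each kit, and clean human genomic DNA matched to the tumour mass. Include unspiked eluates too, since native target could add to either slope. If clean DNA reproduces the drop, it is DNA load. If the tumour kit blank does, it is kit chemistry. If neither does, suspect something carried over from the tissue. Dilution helps in all three cases, so it won't identify the cause by itself.

For DNA load, add a fixed mass instead of a fixed volume, using the highest amount that leaves the spike slope near the water control. If you can't afford to lose input, try doubling the Cas12a and guide, screen another guide in genomic DNA, or preamplify. Include guides whose first eight spacer bases are purine-rich and low in GC in any screen, since these tend to be slowed least, at least with AsCas12a. For carryover, do a bead cleanup, let the ethanol evaporate, and elute in 10 mM Tris. An extra wash and dry spin should help future column preps.

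Until then, don't read a lower tumour slope as less target. Use standards in a matching background for each sample type, or correct each sample against its own spiked well.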